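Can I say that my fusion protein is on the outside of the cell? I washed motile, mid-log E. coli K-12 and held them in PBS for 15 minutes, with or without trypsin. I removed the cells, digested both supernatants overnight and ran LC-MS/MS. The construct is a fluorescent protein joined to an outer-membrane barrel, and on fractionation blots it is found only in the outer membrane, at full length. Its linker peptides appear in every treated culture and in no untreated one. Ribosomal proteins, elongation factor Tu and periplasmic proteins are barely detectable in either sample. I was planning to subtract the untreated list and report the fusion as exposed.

Yes, the ordinary subtraction answers your question.

That reading goes wrong when the hit is a soluble exported protein, such as the flagellar regulator FlgM. Washed cells may yield almost none of it in a short buffer incubation, while trypsin changes how much is released or recovered. It then survives subtraction without being anchored to anything, even when both supernatants were digested overnight.

Your blots settle that concern. The fusion stays whole and in the outer membrane, so there is no soluble exported form to explain the signal. It should leave with the cells in the control and give up peptides when trypsin reaches it, which is what you see.

Go ahead as follows.

1. Confirm that the paired tubes came from the same washed culture and had the same incubation, cell removal and overnight digestion. For any repeats, keep the treatment mild. A usual starting point is 2 µg/mL trypsin for 15 minutes at 37°C, followed by about 20 hours of fresh trypsin on both cell-free supernatants.
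2. Record the fusion as membrane-anchored, citing your fractionation.
3. Tabulate ribosomal proteins, elongation factor Tu and the periplasmic proteins for each tube. Their low levels in both treatments argue against lysis or a leaky outer membrane.
4. Subtract the control identifications, and report how many independent cultures gave the fusion peptides. Repeat injections do not count as extra cultures.
5. Map the peptides onto the construct, and report the linker as accessible to trypsin on intact cells.

Do not worry if the fluorescent domain itself gives few peptides. A tightly folded domain can resist trypsin while fully exposed, so missing peptides do not show that it is buried.

You can write that the anchored fusion is surface-exposed, as judged by protease accessibility. You need no further controls for secretion to make that claim.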